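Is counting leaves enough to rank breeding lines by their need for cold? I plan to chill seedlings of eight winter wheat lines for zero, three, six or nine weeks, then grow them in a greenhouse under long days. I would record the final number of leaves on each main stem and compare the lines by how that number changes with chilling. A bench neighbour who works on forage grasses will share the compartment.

Final leaf number is set when the shoot tip switches from making leaves to making a head, so an earlier switch in a cereal leaves fewer leaves. The count misleads in greenhouse-grown timothy clones, where it usually stays nearly flat even when cold greatly speeds heading, and there you must compare heading itself. Your plants are winter wheat, for which leaf number is a valid measure. Go ahead and count main-stem leaves through the flag leaf, then rank the lines by how much chilling they need before the count stops falling.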